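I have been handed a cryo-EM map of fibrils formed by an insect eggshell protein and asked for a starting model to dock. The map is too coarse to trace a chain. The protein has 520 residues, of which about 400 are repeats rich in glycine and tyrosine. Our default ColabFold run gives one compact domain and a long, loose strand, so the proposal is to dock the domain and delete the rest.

Before deleting anything, I need to know what AlphaFold2 had to work with. MMseqs2 can align the compact domain while missing the repeats, which alone could explain that strand. I'll count non-gap sequences per residue. If depth collapses over the repeats, I'll search the unmasked sequence with Jackhmmer against UniRef90, small BFD and MGnify, confirm that the merged hits cover them, and predict again. Any topology recurring across models and runs becomes a docking candidate. Since AlphaFold2 can invent solenoids, I'll check its dimensions against the map and report both searches.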